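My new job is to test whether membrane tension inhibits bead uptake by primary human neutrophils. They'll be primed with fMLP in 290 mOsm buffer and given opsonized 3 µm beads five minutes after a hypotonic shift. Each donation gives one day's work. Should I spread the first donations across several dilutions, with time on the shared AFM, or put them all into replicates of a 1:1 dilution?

Replicates are attractive, but the second option rests on a single input whose effect I would be assuming. Regulated systems often have a range over which they cancel what is done to them, and repetition within that range only measures the cancellation more precisely.

If neutrophils absorb the shift to 145 mOsm, I could spend every donation showing that uptake survives a tension increase that never happened.

I have grounds for suspicion. Their model counterparts, stimulated HL-60 cells, can hold tether force and polarity at 140 mOsm, yet gain tension and depolarize at 70. Spare membrane and volume control are only candidate explanations, and reports from different labs conflict, so I can't borrow either number for primary cells.

I'll take the first option. One, two and three volumes of water give 145, about 97 and about 73 mOsm, with fMLP held constant. I'll score leading edges and measure tethers on the same cells before and five minutes after dilution. Replicates will then go into the weakest shock that dependably raises force.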